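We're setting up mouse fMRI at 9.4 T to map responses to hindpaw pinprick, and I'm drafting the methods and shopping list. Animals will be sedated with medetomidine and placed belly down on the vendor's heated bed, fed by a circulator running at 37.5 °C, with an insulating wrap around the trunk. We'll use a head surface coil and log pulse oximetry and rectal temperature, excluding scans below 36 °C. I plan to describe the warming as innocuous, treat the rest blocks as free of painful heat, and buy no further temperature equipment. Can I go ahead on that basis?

Where does the heat come from, and how hot can it make the skin? The water leaves the circulator at 37.5 °C. It loses some heat along the tubing and more through the bed. The surface under the belly should therefore sit at or below that setting. Painful heat generally begins around 42 to 43 °C, which leaves a margin of several degrees.

Could a cold mouse drive the bed hotter? That can happen when a heater is controlled by rectal feedback. You describe a fixed water temperature, so I see no such route. Could the wrap concentrate heat? It slows losses and brings the skin closer to core and bed temperature. It can also retain metabolic heat, but sedation lowers heat production, and the rectal log would reveal a rise.

What about the scanner? Radiofrequency pulses deposit energy, but ordinary gradient echo fMRI uses little power, and your coil is at the head. Warm gradients could heat the bore somewhat. The circulating water would then carry heat away from anything in contact that rose above its own temperature. I see nothing here that suggests a painful hot spot.

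Could the pinpricks make mild warmth hurt? Inflamed or injured skin can have a lower threshold. Brief pricks that leave the skin intact should cause little sensitisation, and any would be centred on the paw. You describe no inflammatory or neuropathic model.

Which way is temperature more likely to drift? Medetomidine impairs thermoregulation, so I expect cooling to be the commoner problem. Your wrap, rectal probe and 36 °C cutoff already address it.

Yes, you can go ahead as planned. I am confident that the warming can be called innocuous and the rest blocks treated as free of painful heat. You need no further temperature equipment.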